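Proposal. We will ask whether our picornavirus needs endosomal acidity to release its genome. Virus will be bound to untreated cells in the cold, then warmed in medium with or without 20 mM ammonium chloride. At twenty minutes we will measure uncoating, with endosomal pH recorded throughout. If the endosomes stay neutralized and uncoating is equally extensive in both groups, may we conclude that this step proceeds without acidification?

Review. Negative results with a treatment left in place can mislead, because effects may fade with exposure. Repeated mood-inducing films, for example, keep altering reported feelings while losing their influence on choices. Similarly, ammonium chloride present from the start of infection can leave yields normal, although a first dose during exponential growth sharply reduces them.

That discrepancy requires a stretch of exposure before the step being tested. Here there is none. The cells meet the drug as entry begins, and uncoating is read within that first encounter, while neutralization is being confirmed. This is already the acute test. I would run it as written and, given the supposed result, conclude that uncoating in these cells does not require endosomal acidification.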